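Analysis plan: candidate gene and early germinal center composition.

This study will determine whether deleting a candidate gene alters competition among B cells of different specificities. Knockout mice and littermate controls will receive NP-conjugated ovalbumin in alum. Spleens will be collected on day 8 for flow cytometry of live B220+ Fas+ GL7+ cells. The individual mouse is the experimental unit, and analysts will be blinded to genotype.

The primary endpoint will be the frequency of the normally dominant specificity divided by that of the subdominant one, measured with NP and OVA probes. Conjugates bearing about 17 or more haptens will be excluded, because overwhelming NP dominance can conceal altered competition. Wild-type pilots will instead identify two batches supporting both populations, one favoring OVA (near NP3) and one favoring NP (near NP9). Genotypes will be compared under each. A higher knockout ratio under both will support restraint of dominance, whereas movement toward one target throughout will suggest a repertoire or antigen-specific effect.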